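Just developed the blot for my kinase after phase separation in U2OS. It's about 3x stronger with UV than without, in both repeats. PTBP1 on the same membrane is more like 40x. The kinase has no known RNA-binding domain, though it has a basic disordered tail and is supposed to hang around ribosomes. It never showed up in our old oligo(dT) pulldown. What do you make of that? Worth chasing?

Yes, it's worth a week or two, but the threefold enrichment doesn't yet show binding. Crosslinked complexes carry free protein into the interphase, so even a nonbinder can be reproducibly stronger than in a separately extracted no-UV sample. If the kinase does bind, my guess is that the basic tail touches rRNA. That would also explain its absence from the oligo(dT) pulldown, which largely misses proteins on nonpolyadenylated RNA.

I wouldn't hold it to PTBP1's standard. PTBP1 crosslinks unusually well to its pyrimidine-rich sites, whereas contacts with the backbone or structured RNA crosslink poorly. The ratio also depends on background, so compare both proteins against an input dilution series. That separates low recovery with UV from high carryover without it.

First, check for an RNase-dependent gel shift. Split a washed, crosslinked interphase, treat half with RNases A and T1 and mock treat the rest, then blot both without extracting again. Crosslinked RNA slows the protein, so digestion should strengthen the band at its normal mass. Include no-UV material, probe for PTBP1 and a nonbinder such as β-tubulin, and stain for RNA to confirm digestion. Equal kinase bands mean mostly free protein, which could still mask a small bound fraction. If the no-UV band is strong, use less material and add another separation.

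To confirm a shift, or look for binding too scarce to show one, do an IP and PNK assay with 1 M salt washes, high and low RNase, and no-UV and IgG or knockout controls. You want a labeled smear that collapses to just above the kinase with high RNase. With radioactive ATP, include a no-PNK control, since autophosphorylation could give you a convincing band at exactly the right size. Ligating an infrared adaptor avoids that problem.

If binding holds up, I'd compare the wild type with a tail deletion at matched expression, and run a sucrose gradient with and without EDTA to see whether it follows ribosomes or a subunit. If you go on to CLIP, keep the rRNA reads, which many pipelines discard. If the PNK signal is marginal, try 4-thiouridine with 365 nm UV once. If that fails too and there's no RNase-dependent shift, I'd let it go.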